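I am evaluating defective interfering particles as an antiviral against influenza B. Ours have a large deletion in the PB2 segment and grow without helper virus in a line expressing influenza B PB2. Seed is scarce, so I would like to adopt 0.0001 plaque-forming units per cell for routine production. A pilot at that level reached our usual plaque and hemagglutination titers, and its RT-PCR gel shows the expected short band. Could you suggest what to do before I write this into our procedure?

Compare antiviral activity before committing, because your current measurements could all look normal in a much weaker batch. The cells make PB2, so particles need not carry the shortened segment to grow, plaque or agglutinate red cells. With so little seed, early infections are solitary, and particles missing the segment probably multiply before co-infection can restore it. Suppression could be more than tenfold weaker.

1. Produce batches at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell. Harvest each at its own plaque titer peak, since activity decays afterward.
2. Run RT-qPCR on released particles with a primer spanning the deletion junction. Also quantify two essential segments, such as 5 and 8.
3. Calculate junction copies / mean reference copies. If the references agree and the ratio drops with lower seeding, suspect segment loss. Replicate the measurements, since qPCR and plaque counts can vary by 40–50%.
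4. Check every segment for new deletions by RT-PCR. Your short band shows only that some particles carry the intended segment.
5. Give most weight to an interference assay. Apply equal volumes of each batch to cells without PB2, alongside an untreated control, and include a challenge multiplicity near 0.01. A heavy challenge, such as 10, can hide differences. Count released plaques on cells without PB2, because hemagglutination also detects defective progeny. Fold suppression is control titer / treated titer.
6. Select the condition with the strongest suppression, supported by both RNA content and plaque titer. Do not choose on RNA alone, since heavy seeding can give abundant RNA with poorer potency. Repeat the checks when seed or scale changes.

I would start near 0.01, although 0.001 may serve as well. The evidence comes from one influenza A construct and producer line, with segment loss inferred from bulk RNA, so confirm your choice with independent influenza B preparations.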